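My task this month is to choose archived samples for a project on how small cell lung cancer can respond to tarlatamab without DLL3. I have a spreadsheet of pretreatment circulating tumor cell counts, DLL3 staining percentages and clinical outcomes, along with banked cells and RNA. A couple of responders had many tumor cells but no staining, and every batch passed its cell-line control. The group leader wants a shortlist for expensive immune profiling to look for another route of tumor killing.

The whole project assumes that these tumors lacked the drug's target, so I must test that first. Tarlatamab binds outside the cell. If our stain reads the cytoplasmic tail, altered splicing could hide DLL3 from us while the drug works in its ordinary way. Neither high cell counts nor passing cell lines would reveal this.

1. I will look up the antibody's epitope. If it shares the drug's site, this mismatch does not apply. If it recognizes the tail, I will relabel the negatives "cytoplasmic epitope not detected, tarlatamab binding undetermined".

2. I will confirm that enrichment used blood cell depletion and that scoring included DLL3-only cells lacking leukocyte markers. Requiring epithelial staining could discard most positive cells.

3. I will recalculate DLL3-positive tumor cells divided by all tumor cells, with background set from healthy donor blood. The 25% cutoff is provisional and needs revalidation for any new antibody.

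4. I will stain a second pretreatment aliquot for the extracellular domain, ideally unpermeabilized, using an antibody matched to the drug's site and validated with our fixation. This test and the next have first claim on the banked material.

5. I will amplify and sequence the tail-encoding region of the transcript alongside a positively staining control, because total counts cannot tell isoforms apart.

6. I will combine the findings. Extracellular staining with altered tail splicing suggests a false negative and takes that sample off the shortlist. Negative stains for both domains with little transcript keep it on, labeled as low expression in sampled cells. Other combinations remain unresolved.

Even shortlisted patients could have DLL3 below our detection limit or at unsampled sites. I will also tell the group leader that evidence for the splicing mechanism is slight and that this workup is not clinically validated. The profiling order can wait until the checks are back.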